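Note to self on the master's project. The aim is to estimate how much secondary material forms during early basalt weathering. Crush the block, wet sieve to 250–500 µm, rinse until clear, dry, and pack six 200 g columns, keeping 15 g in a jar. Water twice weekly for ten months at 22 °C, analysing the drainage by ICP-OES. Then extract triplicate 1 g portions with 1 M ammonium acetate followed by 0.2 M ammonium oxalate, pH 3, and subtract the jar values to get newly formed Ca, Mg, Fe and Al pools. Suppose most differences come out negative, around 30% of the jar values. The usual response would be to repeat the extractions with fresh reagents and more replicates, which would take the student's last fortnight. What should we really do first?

Tired reagents would be an easy explanation, but if jar and column portions were extracted together, both met the same solutions. Poor replication should scatter differences around zero, although an unrepresentative jar could shift them all. That is less likely with a narrow sieve fraction from one block, and more portions from the same jar would not reveal it anyway. Nor could the slight mass change expected in ten months produce a 30% deficit.

The subtraction itself is more doubtful. It assumes that the starting rock contributes equally to the extracts before and after weathering. Yet crushing leaves damaged surfaces and adhering fines that can survive rinsing. Acetate releases Ca and Mg from fresh surfaces, and acid oxalate attacks magnetite and, to some extent, olivine and glass. The jar keeps its most reactive material, while the columns have been leached about 87 times. Each difference is therefore secondary material gained minus extractable starting material lost, and it can be negative even when new phases have formed. Better replication would only sharpen that ambiguous number.

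The drainage can help separate these terms. If cumulative Ca and Mg export matches or exceeds their deficits, loss from the baseline is plausible. Little Fe or Al in the drainage would settle nothing, since both can reprecipitate in place. Oxalate Ca is also unreliable because calcium oxalate is poorly soluble.

I think a changing baseline is the likeliest explanation, though it remains an inference. Skip the full repeat and first have the student total the existing drainage data per gram of rock and compare them with the deficits, element by element. That should take about a day. Use the remaining time to write up element release and net changes in extractable pools, stating that this subtraction cannot quantify newly formed material or show its absence.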